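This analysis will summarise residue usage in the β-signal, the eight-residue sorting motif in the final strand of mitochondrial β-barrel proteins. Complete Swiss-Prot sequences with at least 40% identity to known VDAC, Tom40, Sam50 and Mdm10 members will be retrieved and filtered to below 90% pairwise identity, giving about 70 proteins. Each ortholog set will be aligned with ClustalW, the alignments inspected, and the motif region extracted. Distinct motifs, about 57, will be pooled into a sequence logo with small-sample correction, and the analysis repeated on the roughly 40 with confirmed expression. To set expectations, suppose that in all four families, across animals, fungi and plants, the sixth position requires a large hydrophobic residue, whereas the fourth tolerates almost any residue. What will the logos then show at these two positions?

Let's start with what sets the height of a stack. We have a maximum of 4.32 bits, from which we subtract the column's entropy and a small-sample correction. That correction is about 0.24 bits for 57 motifs and 0.34 for 40. If position six is shared among four or five large hydrophobic residues, we are left with roughly 2 bits. If position four samples residues at ordinary protein frequencies, we are left with almost nothing.

Now we should ask whether ancestry could make a tolerant position look selective. Our sequences are related, and a well-represented group such as the VDACs could carry one residue at position four simply by inheritance. The correction assumes independent samples, so it won't remove that. But to rival position six, the whole pooled column would have to collapse to about four or five effective residue types. We have removed close relatives, counted identical motifs once, and pooled four deeply diverged families across three kingdoms. Even if one residue took a third of the column and the rest were widely spread, we would get only roughly half a bit to one bit. Ancestry can therefore add a bump and reorder the letters, but it is unlikely to erase the contrast.

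So we should expect a clearly taller stack at position six, roughly 2 bits, made up of letters such as L, I, F, V and M, with no single residue necessarily dominant. At position four we should see a short stack of many small, chemically mixed letters, probably under 1 bit. The confirmed-expression logo should show the same pattern with somewhat noisier proportions, although as a subset it shares the same ancestry. We can read the hydrophobic class preference at six with confidence, while giving little weight to whichever letter happens to top position four.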